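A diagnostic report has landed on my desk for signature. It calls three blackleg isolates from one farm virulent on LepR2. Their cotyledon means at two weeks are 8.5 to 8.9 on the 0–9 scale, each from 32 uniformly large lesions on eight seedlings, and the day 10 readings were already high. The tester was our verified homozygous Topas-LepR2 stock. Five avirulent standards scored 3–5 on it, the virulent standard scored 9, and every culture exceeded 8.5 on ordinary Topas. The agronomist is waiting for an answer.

A cotyledon rating measures a resistance gene working within a particular host background. That matters when the background expresses the gene poorly, as Westar-derived lines can, because some avirulent isolates then score 7 or more even while a single control looks fine. With such a tester, or an unvalidated one, I would withhold the calls until I had results from a strong background.

This test was already done in one. The stock is Topas-LepR2, and five separate avirulent standards show it expressing resistance properly, well apart from the virulent standard. Full disease on ordinary Topas tells me that the inoculum worked.

That leaves the usual comparison. The farm isolates cause about as much damage with LepR2 present as without it. Their lesions are consistently large, with no sign of early containment giving way. Another host background would take weeks and answer no open question.

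I am signing the report with all three listed as virulent on LepR2, keeping our normal statement that a cotyledon assay does not establish how a crop will perform in the field.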